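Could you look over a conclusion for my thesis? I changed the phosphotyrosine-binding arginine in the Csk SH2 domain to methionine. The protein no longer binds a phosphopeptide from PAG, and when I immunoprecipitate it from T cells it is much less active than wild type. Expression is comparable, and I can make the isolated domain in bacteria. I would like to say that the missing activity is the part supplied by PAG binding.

Most people would first run a thermal melt, but that cannot exclude local changes where the SH2 domain contacts and supports Csk's catalytic domain. Make ¹⁵N-labelled wild-type and mutant domains instead, and collect matched ¹H-¹⁵N HSQC spectra with PAG peptide absent. Identify residues whose signals disappear or move roughly two standard deviations beyond background, then place them on active Csk. Changes solely around the pocket support your interpretation. Should they extend to the interdomain contact, soften the claim and measure directly how much the peptide stimulates purified wild-type enzyme.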